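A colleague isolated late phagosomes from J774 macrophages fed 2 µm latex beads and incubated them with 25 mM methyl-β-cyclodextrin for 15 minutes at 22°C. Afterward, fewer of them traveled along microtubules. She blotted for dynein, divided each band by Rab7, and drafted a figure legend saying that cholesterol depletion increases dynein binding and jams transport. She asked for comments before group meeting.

This legend would report a gain in motors that probably never happened. Expect cyclodextrin to strip roughly half the Rab7 and flotillin, making unchanged dynein look doubled against either. The motors remain but become less clustered, and transport can fail anyway.

She should reload equal phagosome numbers, matched by optical density at 600 nm against bead standards, and report each protein separately. She should also trace dynein staining around individual phagosomes, where a steady mean with a smaller standard deviation suggests dispersal. Other laboratories report mixed results, so her own measurements must establish retention.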